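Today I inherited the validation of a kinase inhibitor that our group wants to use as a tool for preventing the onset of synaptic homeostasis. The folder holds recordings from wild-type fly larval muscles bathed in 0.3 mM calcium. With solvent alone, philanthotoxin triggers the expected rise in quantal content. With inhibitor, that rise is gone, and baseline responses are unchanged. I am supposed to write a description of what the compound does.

I'm tempted to write "blocks induction," but these traces would look the same if induction succeeded and expression failed in low calcium. Certain genetic blocks disappear at physiological calcium. That evidence is narrow and may not extend to this drug, so I'll check directly.

The deciding experiment is inhibitor versus solvent, each with and without toxin, at 1.5 mM calcium and the same magnesium. Responses will be too large to sum linearly, so I need two-electrode voltage clamp. I'll take mean evoked over mean miniature amplitude as quantal content, looking for a doubling if minis halve, and see whether the drug now lowers baseline release.

Should compensation return, I'll map it at 0.5, 0.7 and 1.0 mM. Next I'll incubate with toxin at 0.3 mM and record the moment I reach 1.5 mM, keeping inhibitor present throughout. Drug-treated GluRIIA larvae, already potentiated in life, give me a second look at expression in both salines.

Full compensation after the switch earns the label "makes expression calcium-sensitive." A persistent block earns "prevents compensation from 0.3 to 1.5 mM, stage unknown."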